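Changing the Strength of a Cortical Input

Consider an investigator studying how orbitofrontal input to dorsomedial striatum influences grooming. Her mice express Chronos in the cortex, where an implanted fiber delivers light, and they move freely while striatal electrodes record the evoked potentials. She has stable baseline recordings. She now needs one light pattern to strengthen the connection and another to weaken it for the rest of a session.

Slice conventions suggest theta-burst and a low-frequency train, but these succeed in only some awake preparations. In this pathway, expect essentially nothing from theta-burst or 5 Hz, and marked depression from five minutes at 60 Hz. That train contains 18,000 pulses against a few hundred for theta-burst, so dose may matter as much as pattern. Because evidence is sparse and findings differ among laboratories, screen candidates locally.

Give each candidate to one group, and reserve a time-matched group for test pulses alone. Record responses to 15 ms pulses at 0.2 Hz for 30 minutes before and after induction. Score peak-to-peak amplitude within 100 ms of each pulse, using electrodes whose baseline response significantly exceeds the equivalent prepulse measure. In one-minute bins, calculate:

Normalized response = 100 × amplitude / mean baseline amplitude

Plasticity = stimulated change − control change

Average within animals before calculating confidence intervals. Include sustained 60 Hz as a positive control for depression, and verify evoked spiking before accepting a null. The investigator may find that she can weaken this input but has no pattern that strengthens it.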